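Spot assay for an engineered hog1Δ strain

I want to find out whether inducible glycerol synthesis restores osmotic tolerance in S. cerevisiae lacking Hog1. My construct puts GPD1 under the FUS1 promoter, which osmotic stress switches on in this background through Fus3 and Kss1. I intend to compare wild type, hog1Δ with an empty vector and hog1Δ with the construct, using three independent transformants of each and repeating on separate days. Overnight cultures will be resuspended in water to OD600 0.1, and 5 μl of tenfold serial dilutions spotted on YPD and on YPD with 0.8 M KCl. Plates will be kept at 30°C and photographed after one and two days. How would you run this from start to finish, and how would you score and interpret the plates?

My first question is what KCl does besides drawing out water. It adds ions, but yeast tolerates potassium far better than sodium or lithium, and at 0.8 M, roughly 1.5 osmolar, the main problem for hog1Δ is osmotic. To mislead me, extra Gpd1 would have to relieve a potassium-specific injury instead, which is unlikely for an enzyme that supplies an osmolyte. A plate with about 1.3 M sorbitol would be an optional extension.

The water gives a brief hypo-osmotic shock, but walled cells from ordinary medium tolerate that, and all strains share it. YPD removes selection if the construct is on a plasmid, but loss of a few percent per division for a centromeric vector would only slightly weaken rescue. Neither should change the ranking.

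I would use matched haploid strains, since FUS1 signalling requires mating competence, and grow them overnight without added salt, under selection if needed. I would pour both media from one YPD batch and dry the plates equally. After resuspending to OD600 0.1, I would promptly make four tenfold dilutions, mix well and spot 5 μl with all three genotypes on each plate. The first spot holds roughly 5,000–15,000 cells and the last about one. Once the spots have dried, I would incubate inverted at 30°C and photograph on both days, recording the last dilution with growth and the colony size relative to plain YPD.

I expect similar growth on YPD, while on KCl the wild type should grow well and the empty-vector mutant barely at all. The construct will most likely fall between them, most clearly on day two, because it restores only part of what Hog1 does. A consistent gain of one or more dilution steps over empty vector shows that the construct improves osmotic tolerance, and matching wild type in both dilution and colony size would indicate full rescue at this dose. I would run it as planned.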